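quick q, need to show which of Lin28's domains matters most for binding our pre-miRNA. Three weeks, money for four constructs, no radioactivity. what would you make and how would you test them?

I'd make these four and compare them by fluorescence anisotropy:

1. Full-length wild type provides the reference.
2. The cold shock domain alone covers roughly residues 30 to 120 of human LIN28A.
3. The zinc knuckle pair alone covers roughly residues 135 to 185.
4. A full-length H147A/H169A mutant tests loss of the knuckles in context.

Order the genes and RNA today, allowing a week for delivery, one for purification and one for binding. Express His-MBP fusions in E. coli overnight at 18 °C with 50 µM zinc. Wash with 1 M NaCl to remove bacterial RNA, aim for A260/A280 near 0.6, and avoid EDTA.

Titrate about 0.1 nM to 10 µM protein against 1 to 2 nM refolded FAM-labeled RNA in 20 mM HEPES pH 7.5, 100 mM NaCl, 1 mM magnesium chloride, 10 µM zinc chloride, 0.5 mM TCEP and 0.01% Tween. Run three independent titrations. If the full hairpin is too costly, use its terminal loop with a short stem. Fluorescent gel shifts work if you lack a polarization reader.

Disabling a domain sometimes makes a protein multimerize, which can skew its Kd. If the mutant disagrees with the cold shock domain alone, size its RNA complex against wild type by gel filtration at three protein concentrations.

Also compete with unlabeled target and unrelated RNA. For let-7, the cold shock domain supplies much of the affinity and the knuckles much of the specificity, so the tighter domain may not be the selective one.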